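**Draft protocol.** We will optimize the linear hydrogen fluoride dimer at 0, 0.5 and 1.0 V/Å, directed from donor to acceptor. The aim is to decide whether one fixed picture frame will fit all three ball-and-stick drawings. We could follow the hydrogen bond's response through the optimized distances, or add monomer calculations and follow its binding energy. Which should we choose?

**Comments.** Convergence is a common worry in fields, but yours stop short of the 1.5–2.5 V/Å where trouble tends to begin.

Following a response through geometry can hide a change in energy, because a well can deepen without moving. Here H···F will indeed stay nearly constant while binding grows at the highest field. That misleads only if you draw a conclusion about strength. A drawing's size depends on where the nuclei are, however tightly they are held, so use the distances.

1. Optimize the dimer at each field.
2. Measure its end-to-end length.
3. Size the frame to the longest structure, with room for the drawn atoms.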